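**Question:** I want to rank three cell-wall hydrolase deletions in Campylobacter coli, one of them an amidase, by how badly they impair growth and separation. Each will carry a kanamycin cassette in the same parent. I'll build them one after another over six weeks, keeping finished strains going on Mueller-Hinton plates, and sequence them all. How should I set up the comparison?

**Best answer:** Your strains will have spent unequal amounts of time growing with their defects. Wherever cells can adjust to a loss, such a ranking partly measures who has had longest to adjust.

Your first mutant could thus look mildest merely because it is oldest. In C. jejuni, about five passages can erase much of the slow growth and chaining caused by amidase loss, although sequencing turns up no suppressor. The mechanism is unknown, and C. coli would need checking.

Rank fresh isolates, since clean genomes won't vouch for old ones. Freeze several independent colonies of each mutant as they appear, including the smallest, and count construction passages. Score plate growth and the full range of chain lengths straight away. Then passage them and the parent at least five times, matching your longest-kept culture if that is more, and compare early and late stocks side by side. Where they disagree, publish both and rank by the earliest.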